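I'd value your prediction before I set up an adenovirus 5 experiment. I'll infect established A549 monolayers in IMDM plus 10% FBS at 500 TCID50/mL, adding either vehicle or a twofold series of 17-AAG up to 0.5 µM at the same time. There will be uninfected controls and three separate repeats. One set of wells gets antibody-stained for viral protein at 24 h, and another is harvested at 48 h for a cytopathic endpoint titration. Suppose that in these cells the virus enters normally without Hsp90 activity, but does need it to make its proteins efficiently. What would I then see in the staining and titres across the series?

Both readouts should fall as 17-AAG rises. At 24 h you'd see fewer and dimmer positive cells, and at 48 h lower titres, with the lowest doses close to vehicle and the strongest inhibition at 0.5 µM.

The virus still gets in, but the antibody mainly detects newly made protein, so poorly expressing cells drop below detection. Less early and structural protein then means fewer infectious progeny. Your inoculum is small, so positive cells will be sparse even with vehicle, and you should score plenty of fields.

Could the drug lower the yield just by killing the cells? That would take substantial loss of the monolayer. At these concentrations over one to two days, 17-AAG mainly slows A549 growth, and an established monolayer has little dividing left to do. A modest difference in cell number wouldn't explain a large fall in titre, or weaker staining in intact cells at 24 h. I'd expect largely intact monolayers with a dose-dependent reduction in viral protein and yield.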